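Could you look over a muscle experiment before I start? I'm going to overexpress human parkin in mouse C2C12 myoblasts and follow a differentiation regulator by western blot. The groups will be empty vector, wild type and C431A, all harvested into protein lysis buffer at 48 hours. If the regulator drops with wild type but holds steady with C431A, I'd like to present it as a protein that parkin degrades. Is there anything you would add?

Your harvest collects only protein, and parkin represses transcription as well as attaching ubiquitin. A catalytic cysteine mutation can weaken both activities, letting a band recover without any change in turnover. Whether C431A does so in myoblasts is unknown, so I would proceed as follows.

1. Plate extra wells and measure the regulator's mRNA in all three groups. Without RNA data, leave the mechanism open.
2. Keep C431A if wild type doesn't change the transcript or both constructs reduce it equally.
3. If C431A represses less, first try stable lentiviral expression of wild-type parkin with an N-terminal nuclear export signal. Verify its redistribution with images and cell fractions.
4. Blot for parkin and adjust wild type to the fusion's level, since low abundance could mimic an effect of export. Then repeat both target measurements.

If matched wild type reduces transcript and protein while the fusion reduces neither, follow up with promoter occupancy and a reporter missing the binding site. If the fusion reduces the protein alone, go on to ubiquitination and half-life assays.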